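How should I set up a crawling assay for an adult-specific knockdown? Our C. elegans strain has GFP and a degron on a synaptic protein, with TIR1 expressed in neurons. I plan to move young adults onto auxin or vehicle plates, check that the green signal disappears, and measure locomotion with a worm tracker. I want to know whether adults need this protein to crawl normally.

Put the untagged TIR1 parent on the tracker too, on both kinds of plate, for at least three biological replicates. Losing GFP shows that the protein is degraded, but cannot show that it worked normally beforehand.

The precedent comes from Toxoplasma. In a line with a fluorescent degron on CDPK2A, the fraction gliding is already low and depletion lowers it no further. With HA and the degron, the baseline is normal and depletion cuts it by about half. Neither that masking nor the benefit of HA is established for your protein.

Record the fraction of worms moving as well as speed, and look at the vehicle plates first. If tagged worms match the parent, interpret the auxin comparison normally. If they start worse but auxin affects them more than the parent, keep the strain and say the effect may be understated. If they start worse and show no such response, you cannot call the protein dispensable. A degron with a short epitope is then worth building and checking the same way.

Keep your strain for now, and book tracker time for all four groups.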